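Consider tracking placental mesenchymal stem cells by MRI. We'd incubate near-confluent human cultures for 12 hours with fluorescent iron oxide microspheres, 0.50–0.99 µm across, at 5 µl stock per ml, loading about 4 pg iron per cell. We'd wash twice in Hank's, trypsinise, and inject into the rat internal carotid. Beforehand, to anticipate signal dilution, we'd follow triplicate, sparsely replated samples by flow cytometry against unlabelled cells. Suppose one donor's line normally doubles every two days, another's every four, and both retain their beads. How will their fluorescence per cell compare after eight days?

I'm treating this as a label-dilution assay, a method worked out largely with soluble dyes in lymphocytes. It relies on a stable label that is shared between daughters and leaves growth undisturbed, in cells with room to divide. Do beads in adherent stem cells meet those conditions? The fluorophore is protected in polymer, and retention is given, so division should be the main cause of dilution.

My first concern is whether loading harms the cells. To erase the difference, it would have to halve the faster line's growth rate while sparing the slower one, or nearly arrest both. About 4 pg of polymer-encased iron is a modest load that mesenchymal cells generally tolerate well, so I think that unlikely.

Next, these cells slow down at confluence, which could let the slower line catch up. However, they are replated sparsely. Starting at roughly 5% confluence or less leaves room for sixteenfold expansion, and a brief lag after replating would only narrow the gap modestly.

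Finally, beads are discrete and need not split evenly. I roughly estimate a few tens per cell initially, so after four divisions the average cell holds only one to a few, and some hold none. That broadens the distribution, but it leaves the arithmetic mean intact because the total bead number is conserved. I would therefore use the mean of all live single cells, subtract the unlabelled background and normalise to each line's starting value.

Over eight days, the faster line doubles four times and falls to about one-sixteenth of its initial fluorescence, while the slower line doubles twice and falls to about one-quarter. With similar initial loading, I expect the slower donor's cells to be about four times brighter, with more bead-negative cells appearing in the faster line.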